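A sample can bring along the very thing that hides it. In mass spectrometry of plasma, some amino acids are detected as sodium-bound ions, yet removing most of the sodium can strengthen their signals, probably because the excess hinders ionisation. Plasma's own salt seems to make them look scarce.

Likewise, DNA extracts from sheep nasal swabs can inhibit a PCR test for a respiratory bacterium, possibly through abundant background DNA, so that tenfold dilution reveals more carriers. Both assays read low because of something besides their target.

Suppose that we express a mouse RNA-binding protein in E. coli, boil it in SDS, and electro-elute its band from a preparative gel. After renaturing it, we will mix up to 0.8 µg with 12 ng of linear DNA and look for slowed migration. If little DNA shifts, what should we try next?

This sample may have company too. Bacterial RNA can survive that entire purification and mask DNA binding, probably by occupying the protein's binding surface. Like a carrier sheep, a true binder could test negative. Dilution, however, leaves the RNA-to-protein ratio unchanged, so follow the plasma example and remove the interference.

Digest one portion with RNases A and T1 for 30 minutes at 37°C, then compare it with mock-treated protein. Run both without DNA too, and run DNA with RNase alone, which can itself cause a shift. Trust a weak result only once the treated protein proves soluble and RNA-free. Failing either test, try anion exchange or on-column washes with 4–8 M urea, followed by refolding.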